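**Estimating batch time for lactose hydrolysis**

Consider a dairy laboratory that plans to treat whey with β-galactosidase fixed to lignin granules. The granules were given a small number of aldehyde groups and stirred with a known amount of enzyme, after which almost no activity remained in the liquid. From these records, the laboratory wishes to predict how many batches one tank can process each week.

Throughput depends on surviving activity, which uptake cannot reveal. Sparse aldehydes can leave lignin-bound enzyme largely inactive, probably because bare hydrophobic surface is more damaging than extra bonds. Before scheduling, remake the catalyst with about 1.5 mmol/g of aldehyde or a hydrophilic coating. Also offer enzyme to borohydride-reduced granules, where strong binding exposes adsorption by the backbone. Because evidence across enzymes is limited, assay both old and new solids after washing. Using the better one, calculate minimum batch time as lactose to be converted / (activity per gram × catalyst mass).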